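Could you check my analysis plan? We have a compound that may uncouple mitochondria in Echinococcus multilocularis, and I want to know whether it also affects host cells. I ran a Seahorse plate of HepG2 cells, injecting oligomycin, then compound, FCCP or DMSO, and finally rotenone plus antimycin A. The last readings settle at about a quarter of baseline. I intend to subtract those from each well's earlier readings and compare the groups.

Go ahead with that subtraction. It becomes misleading when rotenone plus antimycin A fail to lower oxygen consumption, as can happen in intact E. multilocularis germinal layer cells. Your plate contains human cells, and their rate falls to a clear plateau, which is a reasonable estimate of non-mitochondrial consumption.

Subtract each well's plateau from its earlier readings, then compare the corrected rates after compound with those after DMSO and FCCP. A rise despite oligomycin, together with loss of membrane potential in a TMRE assay, would support uncoupling in the host cells.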